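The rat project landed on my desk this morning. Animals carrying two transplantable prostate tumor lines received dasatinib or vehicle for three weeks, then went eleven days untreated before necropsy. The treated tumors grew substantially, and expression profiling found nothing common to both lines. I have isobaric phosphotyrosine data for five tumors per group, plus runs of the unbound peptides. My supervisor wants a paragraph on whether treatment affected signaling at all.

My first impulse is to write that we sampled too late. But that reasoning comes from blood levels after one dose, and these tumors were treated for weeks. In breast xenografts, such treatment can leave targets underphosphorylated one to three weeks afterward, despite regrowth and without a shared RNA response. I should go in looking for a decrease.

That makes normalization important. I will scale channels by the medians of the unbound peptides, since forcing phosphopeptide medians to match could cancel a general drop. Each treated value gets divided by its own line's vehicle mean and log2-transformed. I will test across both lines with Benjamini–Hochberg adjustment and require matching directions.

I would be persuaded by Src family sites falling alongside annexin, tensin and delta-catenin, with ephrin receptors and DDR1 following. These rats have intact immune systems, so I must check infiltration as well as tumor size and protein levels.

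I cannot assume that the slim mouse evidence transfers to rats. If the pattern appears, I will report suppression at day eleven, leaving its cause open until we have tumor drug levels and a time course.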